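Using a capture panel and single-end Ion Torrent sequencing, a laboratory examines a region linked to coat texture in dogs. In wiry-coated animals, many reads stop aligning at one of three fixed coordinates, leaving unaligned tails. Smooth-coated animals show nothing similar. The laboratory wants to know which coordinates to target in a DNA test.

**Why not target all three as breakpoints?**

Captured DNA that the reference lacks can align to a short repeat at an intact site, creating sharp clipping only in carriers.

**What identifies the true site?**

Amplify across all three by long-range PCR in homozygotes of each genotype, allowing for oversized products, and obtain long reads. Sites where carriers match the reference are probably intact.

**What confirms the explanation?**

Add the recovered allele to the reference and realign the panel reads. All three clusters should vanish. Otherwise, suspect an assembly mistake or an additional variant.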